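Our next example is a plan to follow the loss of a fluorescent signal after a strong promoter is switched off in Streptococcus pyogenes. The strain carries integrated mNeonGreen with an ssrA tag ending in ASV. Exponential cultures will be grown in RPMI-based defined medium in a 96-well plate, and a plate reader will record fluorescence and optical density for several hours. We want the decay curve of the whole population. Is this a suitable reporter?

You may remember that ASV can be a poor choice in this species. There is a strain in which single-copy mNeonGreen with that tag is almost impossible to see by widefield microscopy, and for imaging we would begin with the LDD ending.

But look at what is collecting the light here. A plate reader sums the signal from a whole well, and in a medium with low autofluorescence, strongly expressed ASV reporter is measurable. Todd-Hewitt yeast broth would mask even a bright reporter, but these cultures are in defined medium. We have no need to see any individual cell.

That lets us benefit from the faster turnover. In the three hours after translation is blocked, you can expect an ASV culture to lose about 70% of its fluorescence, where an LDD culture loses about half. Changing tags would only slow the response.

So we include promoterless wells for background and an untagged strain for comparison, record growth alongside fluorescence, and run the experiment with ASV as planned.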